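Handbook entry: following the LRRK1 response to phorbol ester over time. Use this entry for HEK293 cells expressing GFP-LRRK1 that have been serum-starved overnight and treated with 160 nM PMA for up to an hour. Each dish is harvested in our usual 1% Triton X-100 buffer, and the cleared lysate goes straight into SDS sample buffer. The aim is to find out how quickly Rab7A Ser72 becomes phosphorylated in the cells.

A lysate blot records phosphorylation that took place while the cells were alive. Triton becomes a problem when LRRK1 must work after immunoprecipitation, because it yields normal amounts of enzyme with low activity. Those assays call for 0.3% CHAPS or 1% digitonin, which keep activity nearer that of recombinant LRRK1. Here the lysate is denatured immediately, so proceed as usual.

1. Lyse on ice in the Triton buffer with fresh phosphatase and protease inhibitors, which protect the phosphorylation already present. CHAPS or digitonin would only cost you about half of the extracted Rab7A.
2. Use that buffer for every dish, because a change in extraction could look like a change in signalling.
3. Spin at 17,000 × g for 10 minutes at 4 °C to remove debris, then denature the supernatant.
4. Blot equal amounts of protein for phospho-Ser72 and total Rab7A, so that you can correct for the Rab7A in each lane.
5. Plot phospho-Rab7A / total Rab7A against time, using an untreated dish to set the baseline.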